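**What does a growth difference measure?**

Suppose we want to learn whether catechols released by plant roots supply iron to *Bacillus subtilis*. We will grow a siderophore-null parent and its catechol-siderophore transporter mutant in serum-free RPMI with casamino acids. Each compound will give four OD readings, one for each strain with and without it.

Let P₀ and M₀ be the untreated parent and mutant readings, and let ΔP and ΔM be each strain's OD with compound minus OD without. The gap between treated strains is then

gap = (P₀ − M₀) + (ΔP − ΔM).

Only the second term reflects the compound. The first is often large in siderophore-null *S. aureus* and *S. lugdunensis*, which get iron through their Sst catechol transporter in this medium unaided. Subtraction removes that term, but growth has a ceiling, so a high P₀ also shrinks ΔP. We therefore need P₀ near zero.

*Bacillus* is untested, so grow washed replicates of both strains without compound, with and without casamino acids, each with and without 20 µM FeCl₃. If both require added iron, keep the medium. If both thrive without it, restrict iron further. If a gap survives added iron, seek another defect. If iron closes it, confirm by complementation and try titrating horse serum. Start measuring ΔP and ΔM once neither strain grows unaided, both grow with excess iron, and a known catechol ligand rescues only the parent.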